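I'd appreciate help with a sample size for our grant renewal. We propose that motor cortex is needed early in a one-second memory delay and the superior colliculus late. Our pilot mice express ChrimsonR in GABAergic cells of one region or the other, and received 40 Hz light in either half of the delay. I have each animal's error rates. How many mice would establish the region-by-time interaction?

Most people would put the pilot effect size straight into a power calculation, but your early and late conditions may overlap in the brain. Fast trains can hold cortex down much longer than opsin or receptor kinetics imply. Your early cortical deficit could therefore originate late, and more mice would only make that error more convincing.

Establish the timing first. Make awake optrode recordings in each region at the pilot's expression time. With 2 ms, 2 mW pulses, expect to need roughly 10 Hz in cortex and 20 Hz in colliculus, though neither value is widely validated. Present half-second trains at 5, 10, 20 and 40 Hz, about 20 times each. Divide train firing by baseline firing and subtract from one to get suppression, then measure how soon activity returns.

For each region, adopt the minimum rate giving essentially full suppression with recovery much shorter than half a second. Rerun the pilot at those rates, and base your sample size on the new interaction and its variation between animals.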